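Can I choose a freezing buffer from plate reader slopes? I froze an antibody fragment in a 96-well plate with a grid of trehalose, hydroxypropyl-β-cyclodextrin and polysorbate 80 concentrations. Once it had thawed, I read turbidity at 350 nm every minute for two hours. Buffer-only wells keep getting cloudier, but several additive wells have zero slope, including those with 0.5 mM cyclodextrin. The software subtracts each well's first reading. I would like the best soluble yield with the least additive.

Turbidity comes from particles scattering light out of the beam, and your reader only began watching after the freeze had had its chance to make them. A well full of aggregates that have stopped growing has zero slope, just like a well of intact protein. Subtracting the first reading hides the difference further. Your yield is unknown until you measure it.

Start by freezing another grid. Run trehalose and cyclodextrin from well under 1 mM up to tens or hundreds of millimolar. Polysorbate 80 belongs in a much lower range, roughly 0.2–0.8 mM (0.025–0.1%).

Next comes the essential part. Transfer the thawed samples to tubes, spin them hard, and read the supernatants at 280 nm against matching additive blanks. Divide each reading, A, by that of never-frozen fragment, A₀. The precipitated fraction is 1 − A/A₀, and you want the lowest dose at which it is zero. Record your spin conditions, because a benchtop rotor may leave particles that an ultracentrifuge would clear. Your 0.5 mM condition could help, as it does for some proteins, or it could rescue almost nothing. Why low-dose results vary has not been established, and your additives may change places in the ranking.

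You can still use the initial slopes to describe particle growth. Fit v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the slope without additive, L is concentration and h is steepness. Do not formulate at the half-effect concentration, L₅₀, on this evidence, particularly if it is submillimolar.

Then borrow a dynamic light scattering instrument and size samples immediately after thawing. An unchanging radius around a micron reveals existing aggregates, which the number-weighted display can conceal.

Finally, test what stayed dissolved. Sedimentation velocity reveals small non-native associates, while calorimetry or circular dichroism checks folding. That matters because concentrated cyclodextrin can destabilise some proteins. Run a binding assay too, since none of this demonstrates function.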